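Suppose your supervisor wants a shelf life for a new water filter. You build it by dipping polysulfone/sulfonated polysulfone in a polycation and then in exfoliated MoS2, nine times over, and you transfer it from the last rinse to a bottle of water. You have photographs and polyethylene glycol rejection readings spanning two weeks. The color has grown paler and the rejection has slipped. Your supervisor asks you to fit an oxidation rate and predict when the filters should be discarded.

Make a new batch, and dry it at 60 °C for 10 minutes before it ever enters the bottle. Base your shelf life on that batch.

Why not fit the curve you have? Your coating was never dried, and opposite charges may not have held it down. A film that peels will fade and leak, so your supposed oxidation rate could describe material drifting off. Hold the old bottles to the light and look for thin brown film, then examine the filters for bare areas.

A short spell in the oven seems to improve contact with the support. Do not carry on to full dryness, because the support pores will collapse. If you can, use a nanosheet polycation, which keeps the permeability penalty near one fifth. With free PDDA polymer, expect about double that.

Our knowledge of this adhesion is visual and limited, so store treated and untreated pieces side by side and follow their steady-state rejection. Turn to oxidation only once you know that the film has stayed put.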